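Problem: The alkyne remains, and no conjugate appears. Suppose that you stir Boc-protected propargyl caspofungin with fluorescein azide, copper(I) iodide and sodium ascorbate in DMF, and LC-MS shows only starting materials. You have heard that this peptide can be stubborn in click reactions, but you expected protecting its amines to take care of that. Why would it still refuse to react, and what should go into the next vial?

Blocking the amines does not guarantee this coupling. The protected compound can yield no triazole when copper is used without a ligand, and adding 2,2′-bipyridine can raise the isolated yield to around three quarters.

The cause is unsettled. The peptide might hold on to copper even when protected. Alternatively, the catalyst may just be weak until bipyridine dissolves, stabilizes and speeds it up. You can act without choosing between these explanations.

Keep the Boc groups on, and make up a fresh reaction with 8 mM alkyne and two equivalents of azide in DMF. Sensible trial loadings are 0.2 equivalents of copper(I) iodide, 0.2 of bipyridine and 0.4 of sodium ascorbate. Allow four hours at room temperature or two at 60°C.

Experience with this reaction differs from lab to lab, so place a tiny ligand-free duplicate beside it, at the same temperature, and examine both by LC-MS. An improvement justifies the ligand without proving that copper was being trapped. Run the repeat with bipyridine present from the beginning.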